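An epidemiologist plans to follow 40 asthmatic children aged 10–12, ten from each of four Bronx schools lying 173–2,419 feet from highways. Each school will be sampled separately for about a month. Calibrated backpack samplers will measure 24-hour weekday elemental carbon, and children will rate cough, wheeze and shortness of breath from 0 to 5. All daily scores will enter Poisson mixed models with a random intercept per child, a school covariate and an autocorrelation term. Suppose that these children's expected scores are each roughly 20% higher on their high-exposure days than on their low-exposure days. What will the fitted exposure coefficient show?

A Poisson mixed model describes the logarithm of the expected symptom score, so its exposure coefficient represents a proportional change. The random intercept gives each child a baseline, allowing for some children being consistently more symptomatic than others. The school covariate absorbs average differences between schools, including those due to highway distance or the month of sampling. The autocorrelation term allows for symptoms running on from one day to the next. The exposure slope is therefore informed largely by how each child's scores change as that child's exposure changes, with roughly 20 weekdays per child, or up to about 800 child-days.

With only 40 children and four schools, it is reasonable to ask whether a few unusual children or one school could generate the pooled association. That would require the response to be concentrated in those children, or their baseline differences to be mistaken for an exposure effect. Here, however, every child's expected score rises by about the same proportion, and the model accounts for child and school baselines. Children with higher scores or wider exposure ranges will carry more weight, but they share the same underlying rise. Dropping a few children or one school would mainly widen the confidence interval.

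The fitted coefficient should thus be positive, corresponding to a score ratio of about 1.2 between high- and low-exposure days. On the log scale, that is ln(1.2), or about 0.18, across that exposure contrast. If carbon is entered continuously, the coefficient per μg/m³ will be roughly 0.18 divided by the typical high-to-low difference, so a difference of 2 μg/m³ would give about 0.09. Sampling noise will move the estimate somewhat, and its precision will depend on how frequent and variable the symptoms are, but it will reflect the roughly 20% increase that these children share.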